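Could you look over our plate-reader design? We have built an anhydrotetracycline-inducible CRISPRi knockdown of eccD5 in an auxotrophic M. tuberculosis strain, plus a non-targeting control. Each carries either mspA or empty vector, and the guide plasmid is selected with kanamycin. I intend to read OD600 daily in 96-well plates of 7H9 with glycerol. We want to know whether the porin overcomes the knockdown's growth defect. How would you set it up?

Change the medium before laying out the plate. The copper and zinc in 7H9 can each inhibit an ESX-5 knockdown expressing MspA, making full rescue look late and partial. Leaving out just copper will not fix it. The usual iron is tolerated.

1. Dissolve, per litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂. Supplement with 0.5% glycerol and 0.01% tyloxapol. Leave out copper, zinc, iron, albumin enrichment and Tween.

2. Allow for slower growth and lower plateaus. If the signal is too weak, first restore 40 mg/L ferric ammonium citrate. Compare only wells sharing a medium.

3. Assign all four strains to induced and uninduced wells. Keep antibiotics identical, since kanamycin can chelate copper and conceal sensitivity. Include wells lacking glycerol.

4. Give the induced precultures 100 ng/mL anhydrotetracycline for three days. Wash every culture, seed at OD600 0.01 and top up the drug weekly.

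5. Run three additional blocks, one with 1 mg/L copper sulfate hydrate, one with 1 mg/L zinc sulfate hydrate and one with 40 mg/L ferric ammonium citrate.

6. Read the uninduced knockdown wells first. If the porin version lags behind the vector version, suspect metals, because sensitivity need not await induction. A healthy non-targeting strain with MspA does not clear the medium, since cells with normal ESX-5 tolerate these levels.

7. Call it rescue when the induced porin knockdown keeps pace with uninduced controls, the induced vector knockdown stays inhibited and glycerol-free wells remain flat. Confirm EccD5 depletion by immunoblot and check for the lipid PDIM, whose loss also raises permeability. Wells that take off very late may contain adapted cells or suppressors.

The mechanism is unproven and no toxic threshold is known, so let the add-back blocks tell you how your CRISPRi strain behaves.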